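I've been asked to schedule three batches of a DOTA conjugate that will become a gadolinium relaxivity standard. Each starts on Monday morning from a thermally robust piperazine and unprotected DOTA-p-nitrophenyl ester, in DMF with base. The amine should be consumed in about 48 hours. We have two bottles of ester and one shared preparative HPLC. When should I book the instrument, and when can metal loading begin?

The tempting entry is Wednesday morning, but that pins the whole calendar to when a starting material runs out. That moment needn't be when the product is all in its final form. If some is still convertible material with a different retention time, an early separation throws it away, and every later step starts short.

In this coupling, the convertible material is conjugate with one to three extra p-nitrophenyl groups on the chelator. Its origin isn't established, and the amount may differ between our bottles. Going straight to the column could leave me with three small, uneven batches and too little ligand for the gadolinium work.

So Wednesday morning goes to LC-MS. I'll search each batch for amine + 386.18 + 121.02n, with n from 0 to 3. Any batch showing adducts gets 3 hours of stirring at 70 °C, before evaporation or acid, to convert them into product. A cooled sample should then show the late peaks gone and the main peak larger. If they linger, I'll keep heating with hourly checks, stopping at any sign of degradation. Batches without adducts can skip this.

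I'll pencil in metal loading for Friday, after overnight freeze-drying, and book the HPLC for Thursday, leaving Wednesday afternoon free for heating.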